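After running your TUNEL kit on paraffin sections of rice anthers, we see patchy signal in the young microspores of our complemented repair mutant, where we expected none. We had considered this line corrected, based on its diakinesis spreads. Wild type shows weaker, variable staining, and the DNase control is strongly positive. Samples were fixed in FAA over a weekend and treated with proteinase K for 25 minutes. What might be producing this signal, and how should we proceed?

The likeliest cause is processing, since your wild type stains too. Prolonged exposure to acidic FAA can damage DNA, and 25 minutes of proteinase K may add background. Autofluorescence is next, followed by incomplete complementation, which remains possible because breakage often shows only after diakinesis. The DNase control confirms only that the labelling works.

1. Run adjacent sections without TdT and counterstain with DAPI. Signal that persists, especially in microspore walls, is autofluorescence or detection background.
2. On existing blocks, compare 5, 10 and 15 minutes of proteinase K at 10 to 20 µg/ml. Choose the shortest that keeps the DNase control strong.
3. Fix fresh anthers in buffered 4% paraformaldehyde, with vacuum infiltration, overnight at 4°C, since fixation damage cannot be undone.
4. Put stage-matched wild type, complemented line and uncomplemented mutant on the same slide, and score positive nuclei blind in at least three plants each. Tapetal signal is normal around this stage.
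5. Check spreads from anaphase I to tetrads for fragments, bridges and micronuclei, along with pollen staining and seed set. Include anaphase II, since broken chromatids may look whole until the sisters separate.

If the excess disappears and later divisions are clean, you can regard the line as corrected. If it persists, check transgene expression and zygosity, and test an independent line. A hemizygous transgene is absent from half the microspores, which could give patchy signal.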